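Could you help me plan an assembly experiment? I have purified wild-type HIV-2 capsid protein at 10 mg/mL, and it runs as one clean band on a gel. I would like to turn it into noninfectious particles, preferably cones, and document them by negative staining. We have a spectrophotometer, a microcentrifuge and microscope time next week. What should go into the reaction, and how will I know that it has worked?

The usual approach borrows the HIV-1 recipe of NaCl, inositol hexakisphosphate (IP6) and pH 6, but it supplies the wrong anion. Expect HIV-2 capsid protein to stay unassembled even in 3 M NaCl with IP6. Use 1 M potassium glutamate, which gives turbidity within minutes. Work at pH 7.0, because acidic conditions yield mostly small spheres.

1. Combine 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water.
2. Add 52 µL of your protein last, since assembly can begin immediately. You now have about 200 µM protein, 1 M glutamate, 50 mM HEPES and 1 mM IP6.
3. Incubate at 37 °C for one hour, following absorbance at 350 nm against a protein-free blank. Give a sluggish reaction several hours.
4. Put 3.5 µL of unpelleted reaction on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
5. Spin the remainder at 16,000 × g for ten minutes at room temperature. Wash the pellet with complete assembly buffer, and compare total, supernatant and pellet on a gel.
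6. Classify at least 50 particles from several grid positions, ignoring small differences because deposition is uneven. The images are essential, as aggregates also scatter light and sediment.

You should see cones and tubes with some spheres. For more cones, concentrate your stock and raise the final protein concentration toward 500 µM while holding the pH steady. Keep the IP6, which helps the particles close.

The evidence for this salt preference is narrow, and results differ between laboratories. Run a matched NaCl reaction the first time to see whether it holds for your preparation.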